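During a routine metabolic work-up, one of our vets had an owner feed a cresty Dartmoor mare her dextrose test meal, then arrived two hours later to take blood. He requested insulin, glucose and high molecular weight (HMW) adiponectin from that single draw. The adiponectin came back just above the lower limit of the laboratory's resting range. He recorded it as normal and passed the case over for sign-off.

Repeat the HMW adiponectin on another day, before any test meal and at least three hours after her last hay or concentrates. Dextrose feeding can add around 20–50% to this fraction by two hours, even when total adiponectin holds level, so her borderline result may conceal a low resting concentration. The rise varies too much between animals to calculate backwards. Remove “normal” from the record and judge only the new sample against the resting range. In future, he should take the adiponectin tube before the bucket goes in.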